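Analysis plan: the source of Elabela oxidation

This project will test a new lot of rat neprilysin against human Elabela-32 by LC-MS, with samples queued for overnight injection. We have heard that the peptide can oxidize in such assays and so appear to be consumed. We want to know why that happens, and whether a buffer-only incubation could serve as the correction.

An oxidized peptide is still full length, but it weighs 16 Da more per oxygen and falls outside the unmodified ion window. That explains the apparent consumption, which can approach half in two hours. What drives the oxidation is not established. Something in the enzyme preparation might be responsible, or air or trace oxidants might act independently of it, during warm shaking or in the injection queue.

We will incubate peptide with and without enzyme side by side and take full scans of both promptly, at the start and end. If oxidation rises equally, the buffer-only control can account for it. If the rises differ, that control would miscorrect. Neither outcome would identify the oxidant.

Measuring oxidation within the reaction works under either explanation. In each aliquot we will sum the unmodified and oxidized full-length areas, taking their molar responses to be similar, and normalize to an internal standard. That value relative to time zero will be our primary endpoint, and we will conclude cleavage only if it decreases while fragments increase.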